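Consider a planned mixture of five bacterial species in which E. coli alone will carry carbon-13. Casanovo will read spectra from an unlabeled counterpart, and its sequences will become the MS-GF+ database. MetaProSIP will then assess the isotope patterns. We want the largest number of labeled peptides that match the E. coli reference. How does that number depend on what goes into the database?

Start with one spectrum. MS-GF+ scores the candidates that fit its precursor mass and keeps the best. A reference peptide is therefore credited only if it is present, beats its rivals and passes the acceptance threshold.

Casanovo supplies both reference sequences and variants of identical mass. In a permissive database, some variants win. False discovery control acts after that contest, so it cannot hand the spectrum to the runner-up.

Now raise the prediction cutoff from 0.95 to 0.99. Let L be the number of labeled reference peptides lost, for example because their own predictions are removed. Let G be the number newly identified, including those whose rivals are removed. Then

N(0.99) = N(0.95) + G − L.

Tightening discards mainly non-reference sequences, and in this kind of mixture G exceeds L by about a tenth of N(0.95). Merely pruning the old top hits forces G to zero, so the gain requires searching with the stricter database.

Hence, select predictions above 0.99 first, search at a 1% spectrum-level false discovery rate, and measure labeling last.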